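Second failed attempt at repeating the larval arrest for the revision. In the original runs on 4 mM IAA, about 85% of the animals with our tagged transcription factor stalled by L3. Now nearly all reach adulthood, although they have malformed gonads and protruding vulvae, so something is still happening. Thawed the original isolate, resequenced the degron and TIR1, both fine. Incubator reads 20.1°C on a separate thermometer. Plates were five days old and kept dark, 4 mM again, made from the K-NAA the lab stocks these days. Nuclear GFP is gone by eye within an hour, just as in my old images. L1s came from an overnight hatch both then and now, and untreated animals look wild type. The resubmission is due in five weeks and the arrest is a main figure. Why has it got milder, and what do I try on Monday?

The likeliest cause is the switch from IAA to K-NAA. They can give different phenotypes even when GFP disappears equally fast, and neither is consistently stronger. The reason is unclear. K-NAA may leave a little more of your protein, enough to get through L3 but too little to see by eye. Alternatively, 4 mM IAA or its ethanol solvent may have contributed to the arrest, by stressing the worms or thinning the lawn, which tends to grow better on water-dissolved K-NAA. Test both possibilities before resubmitting.

On Monday, order fresh IAA if necessary, get adults growing for a bleach, and pour:

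- Plates with 4 mM IAA, following your original recipe exactly.
- Plates with 4 mM K-NAA, with and without matching solvent, plus 10 mM K-NAA.
- Plain and solvent-only plates. A 250 mM stock in 95% ethanol gives 1.52% ethanol at 4 mM.

Seed them with equal amounts of concentrated bacteria, plus an IAA set seeded the old way. Run tagged and TIR1-only L1s on everything, scoring stage at 48 and 72 hours, and again at 96 to separate arrest from delay. Measure nuclear GFP with long, identical exposures.

If arrest returns on IAA with ample food and the controls develop normally, you can finish the replicates on IAA. Attribute the difference to depletion strength only if arrest tracks with lower GFP. If it needs thin lawns or ethanol, or the controls also stall, the original conditions contributed.

Should nothing arrest, start auxin in the mothers to remove maternal protein. Photograph and score the gonad and vulval defects throughout, so you can rebuild the figure around them if needed, and report the results with both auxins either way.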